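Triethylamine is added to peptides to adjust their pH before mass spectrometry. Even a fresh bottle, however, can carry traces of aldehyde, which attaches to the peptide's end and produces a heavier species that was never in the sample. We remind all our users that a reagent chosen for a housekeeping task can alter molecules, and the instrument will report those alterations along with everything else.

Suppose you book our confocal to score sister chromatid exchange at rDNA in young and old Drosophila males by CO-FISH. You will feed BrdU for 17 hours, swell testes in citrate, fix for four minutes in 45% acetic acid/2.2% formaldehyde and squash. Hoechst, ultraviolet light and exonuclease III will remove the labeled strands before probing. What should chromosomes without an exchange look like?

Each strand's probe ought to mark just one sister, but you may see it on both. Your fixative, like the base, can change what it is only meant to prepare. The acid probably breaks DNA, letting exonuclease attack either strand. The resulting extra signal could imitate exchanges or hide real ones.

Peptide chemists can scavenge their impurity, whereas you need less of a main ingredient. Even four minutes in 45% acid can give BrdU-independent signal, so fix for 4–5 minutes in 13% acetic acid/4% formaldehyde. Mix 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water. Bring a fully processed slide without BrdU to your session, and confirm that it is essentially blank before scoring.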